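In cultured human liver stellate cells, knocking out the oxidase NOX4 removes the TGF-β-induced rise in H₂O₂, yet basal H₂O₂ is higher and the activation markers α-SMA and collagen I are induced about normally. NOX1 sustains this response without any rise in its own expression, and silencing it too removes essentially all induction. A single knockout can therefore make an oxidase-dependent response look independent.

If your knockout still responds, your best bet is to silence the remaining oxidase. Results differ between labs, so anyone interpreting a NOX4 knockout should check their own cells. Measure H₂O₂ and markers in control and knockout cells, with and without TGF-β1, after scrambled or NOX1 siRNA.

The shared subunit p22phox also rises strongly in the knockout and may boost NOX1. Alternatively, normal NOX1 activity may suffice, with the raised baseline reflecting adaptation, off-target editing or slower H₂O₂ clearance. These steps work either way.

1. Treat cells with vehicle or 2 ng/mL TGF-β1. Measure H₂O₂ with Amplex Red at 24 hours and markers at 48 hours.
2. Calculate rate = H₂O₂ / (mg protein × hours) and compare absolute rates. Normalising each genotype to its own vehicle hides a raised baseline.
3. Profile the other oxidases and their partners, including p22phox, by RT-qPCR and immunoblot. Keep every detectable oxidase as a candidate, even if unchanged.
4. Optionally, screen with 2.5 µM diphenyleneiodonium. It also inhibits other flavoproteins, so check viability and confirm genetically.
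5. Silence NOX1, or your other candidate, alongside scrambled siRNA, and confirm protein loss. Transient silencing is workable, whereas stable double knockouts may be hard to obtain.
6. Confirm with single and combined knockdowns in unedited cells and a second line.

Report redundancy if depleting both oxidases impairs induction while depleting either alone does not. Persistently high H₂O₂ suggests another source. Consider oxidase independence only when H₂O₂ is low and induction persists.

The need to deplete both oxidases holds in hTERT-HSC and LX2 cells, while the raised baseline and p22phox are known to hold only in pooled CRISPR-edited hTERT-HSC with reduced NOX4. NOX4 loss also leaves fibroblast activation intact in transplanted mouse bile-duct tumours. Check before crediting NOX1 there, or relying on this with other cell types, stimuli or oxidases. Where NOX4 loss alone impairs activation, as in several cancer-associated fibroblast types, a single knockout still reveals its role. That contrast isn't like-for-like, since methods as well as tissue could explain it.

By default, compare absolute H₂O₂ and silence the remaining oxidase before calling a response oxidase-independent.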